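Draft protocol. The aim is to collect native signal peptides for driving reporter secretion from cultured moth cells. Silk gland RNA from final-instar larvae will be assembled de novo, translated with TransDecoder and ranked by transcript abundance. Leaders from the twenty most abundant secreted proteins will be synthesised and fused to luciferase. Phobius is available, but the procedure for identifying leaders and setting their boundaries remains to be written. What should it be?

Comments. The draft takes a computed boundary as the edge of a part, and that part is recognised largely by sitting at the edge. Any excess included by the computation can therefore hide the very thing being sought.

When TransDecoder opens an ORF upstream of the real initiation codon, Phobius can score the leader as an N-terminal transmembrane helix. Some of the gland's most abundant secreted proteins could miss your shortlist for that reason alone. Settle the starts before choosing the twenty:

1. Submit all ORFs to Phobius, 5′-partial ones included.
2. Set aside those with no signal peptide and a helix beginning within about 70 residues. This limit has not been validated.
3. Delete everything before the closest methionine upstream of the helix, and log the edit. If there is no methionine, list the protein as unresolved.
4. Rerun Phobius, adopting only starts that yield a signal peptide.
5. Compare those starts with homologs, and confirm cleavage sites with another predictor.
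6. Rank the flagged rescues together with the first-pass positives, and order each rescued leader from its corrected methionine to its cleavage site.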